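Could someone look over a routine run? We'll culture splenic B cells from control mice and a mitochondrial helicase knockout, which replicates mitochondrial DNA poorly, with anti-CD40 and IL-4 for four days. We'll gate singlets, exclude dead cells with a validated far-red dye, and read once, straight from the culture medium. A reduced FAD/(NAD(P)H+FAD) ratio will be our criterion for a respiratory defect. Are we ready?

Best answer: People will ask about dying knockout cells, but your viability gate covers the usual concern there. The weak point is that your criterion treats an enduring fault as if it had just been switched on. Immediately after a block, substrate backs up. Days later, supply and pool size may have changed too, and there may be no backlog to see.

You are counting on a backlog of NADH. Yet B cells with this kind of defect can remain near resting NAD(P)H levels while activated controls brighten, for reasons still unproven. They then have the higher ratio while respiring less, and your criterion would declare them unimpaired. Not every lab sees this, so check the direction yourself.

Before running, add resting cells of both genotypes. Replace the spent medium with defined assay media, with and without glucose, for 45–60 minutes, because glucose availability can change the gap. Keep the temperature steady and report both channels. After each baseline, add oligomycin, titrated around 10 µM, and read until the signal stops changing. Make your criterion a weak NAD(P)H response beside a clear rise in controls, backed up by oxygen consumption.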